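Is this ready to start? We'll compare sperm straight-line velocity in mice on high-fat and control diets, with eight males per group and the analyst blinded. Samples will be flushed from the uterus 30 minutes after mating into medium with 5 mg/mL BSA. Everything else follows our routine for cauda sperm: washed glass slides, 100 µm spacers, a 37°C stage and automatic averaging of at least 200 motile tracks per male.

Not until one inherited assumption is tested. You have changed the source of the material but kept the measure that stops it sticking. Such measures depend on the material's surface, which can change with whatever it has passed through. And when trapped objects still move enough to be counted, a difference in trapping looks like a difference in speed.

Your sperm will have passed through accessory gland secretions, which probably explains why they behave unlike cauda sperm on glass. With a fraction f anchored throughout a clip, mean straight-line velocity falls to about (1 − f) times its free value. Both groups will read low, and if diet alters stickiness, you could report a swimming defect that doesn't exist. Blinding won't prevent that.

BSA keeps nearly all epididymal sperm free, but around 75% of freshly ejaculated ones attach by the head in spite of it, continuously or on and off. Replace the bare glass before you begin. Try a thin dried film of 0.5–1% agarose on both slide and coverslip, rehydrated with warm medium. Validate it by splitting a fresh uterine sample between coated and bare chambers, since cauda sperm would pass on either. You want no more than about 10% attached, with normal flagellar activity. In the experiment itself, calculate velocity from unattached tracks and record the attached fraction for every male. If that fraction differs between diets, see whether including the attached tracks changes your conclusion.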